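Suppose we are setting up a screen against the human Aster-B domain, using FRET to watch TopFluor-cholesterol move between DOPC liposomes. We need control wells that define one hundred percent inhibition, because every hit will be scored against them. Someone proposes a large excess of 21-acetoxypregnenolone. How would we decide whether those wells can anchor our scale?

Your first instinct is probably to mix steroid with protein and measure the starting rate. That can look like a complete block, but keep watching and transfer takes off. More steroid buys a longer delay.

So let the steroid sit with the liposomes for two minutes, add protein last, and examine at least ten minutes of trace before comparing slopes with vehicle. The delay almost disappears, and you see that lasting inhibition is only partial. We will therefore anchor our scale with protein-free wells and keep the steroid as a partial-inhibition reference.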